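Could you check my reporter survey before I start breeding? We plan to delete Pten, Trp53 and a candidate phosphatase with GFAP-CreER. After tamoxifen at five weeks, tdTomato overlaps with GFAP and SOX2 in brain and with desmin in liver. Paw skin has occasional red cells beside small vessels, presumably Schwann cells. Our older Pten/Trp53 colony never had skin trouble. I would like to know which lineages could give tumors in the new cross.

Red cells appear along vessels when either adjacent glia or the endothelium itself recombines, and your stains cannot identify the latter. Add CD31 everywhere, beginning with skin. Pick vessels first, inspect their lining for tdTomato by confocal microscopy, and report the labeled fraction among several thousand endothelial cells per site across mice.

Treat even rare positives as a possible tumor source. In at least one GFAP-CreER line, they yield no vascular lesions after Pten/Trp53 loss but nearly universal angiosarcoma when Ptpn12 goes too. Your older colony therefore cannot clear the new combination.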